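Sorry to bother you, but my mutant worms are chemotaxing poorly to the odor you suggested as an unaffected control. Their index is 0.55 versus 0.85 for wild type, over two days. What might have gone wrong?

Possibly nothing went wrong, and I was mistaken to expect that odor to be spared. The gap is sizable, though two days is preliminary. I'd check these in order:

1. The mutation may affect olfaction more broadly. Try a dilution series and an odor sensed by another neuron, such as diacetyl for AWA or isoamyl alcohol for AWC.
2. The mutants may move poorly. Count worms left at the origin, and see whether scoring at two hours closes the gap.
3. The cultures may differ. Use well-fed young adults matched by stage and washed three times.

Run three plates per strain on three more days. If the deficit holds, test a rescue or second allele to exclude background mutations, and use whichever odor is spared as your control.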